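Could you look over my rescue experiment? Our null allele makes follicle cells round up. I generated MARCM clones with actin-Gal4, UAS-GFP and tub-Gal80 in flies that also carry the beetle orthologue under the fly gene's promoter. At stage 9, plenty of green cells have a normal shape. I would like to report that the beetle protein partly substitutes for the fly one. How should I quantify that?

Establish that the apparently rescued cells are mutant. From stage 6, GFP can appear in non-mutant follicle cells, probably because Gal4 outstrips Gal80, and this would mimic rescue. The evidence is thin, so check matched flies lacking FLP.

Compare clones with and without the orthologue before stage 6, or repeat at stage 9 using loss of ubiquitin-driven nuclear GFP. Handling can strip GFP and staining from healthy-looking cells, so tease ovarioles apart with needles and fix before pipetting. Look for twin spots, and inspect identically handled ovaries that cannot form clones for false patches.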